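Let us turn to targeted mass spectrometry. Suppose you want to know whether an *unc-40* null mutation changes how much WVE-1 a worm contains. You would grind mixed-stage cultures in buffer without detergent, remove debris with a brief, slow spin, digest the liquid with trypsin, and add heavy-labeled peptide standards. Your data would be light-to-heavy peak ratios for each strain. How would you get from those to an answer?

Your standards can only tell you about protein that reached the digest, and by then you have already fractionated the worm. Ten minutes at just 1,000 rpm can pellet more than half of this mutant's WVE-1, over twice the share that wild type loses. The instrument would then report, very precisely, a drop of about half between strains with equal totals. Uncleared mutant adults actually contain slightly more.

So take an aliquot before the centrifuge. Denature and digest all of it, particles included, and let that sample give you abundance. Spin the remainder, bring the pellet up to the volume of the supernatant, and process equal volumes identically. The two amounts, P and S, should add up to the input.

Now write this down: the pelleted share is p = P/(P + S), and the mutant-to-control ratio in the supernatant equals the total ratio times (1 − p_mutant)/(1 − p_control). That last factor is what the spin contributes. Book instrument time for three samples per preparation, and report the strain difference from the uncleared digest.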